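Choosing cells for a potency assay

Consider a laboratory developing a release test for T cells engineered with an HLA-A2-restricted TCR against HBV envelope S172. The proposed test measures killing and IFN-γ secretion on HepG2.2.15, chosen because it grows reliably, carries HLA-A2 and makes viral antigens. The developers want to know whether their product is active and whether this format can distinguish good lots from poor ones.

A quick negative result could label an active product inert. Some S172 TCRs do not trigger T cells on HepG2.2.15, and for one such receptor, possibly more, the same specificity nevertheless directs killing of infected HLA-A2 HepaRG and of a HepG2 line with greater envelope output. A core-specific control offers no safeguard, because it reports on another epitope.

The target must therefore be qualified with the product's own receptor. Test an unrelated cell, such as HLA-A2 HeLa transfected with the S gene, against the same cell carrying empty vector. A sensible first development panel also includes HepG2.2.15 and a high-envelope HepG2 line with its antigen-negative counterpart, so that both background and antigen abundance vary. Record killing as well as cytokine, since IFN-γ is sometimes weak on the high-envelope line.

Recognition of HeLa shows that the product responds to processed antigen. Presentation by liver cells requires separate confirmation on infected cells. For routine release, adopt a target that gives a reproducible, antigen-dependent response with this TCR, and judge each lot against a reference lot on that target.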